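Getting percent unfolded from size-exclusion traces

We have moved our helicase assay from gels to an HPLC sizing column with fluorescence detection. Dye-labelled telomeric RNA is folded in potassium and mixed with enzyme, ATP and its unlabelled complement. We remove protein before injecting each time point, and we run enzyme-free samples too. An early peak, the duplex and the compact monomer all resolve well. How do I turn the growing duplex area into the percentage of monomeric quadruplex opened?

Converting duplex area directly could credit the enzyme with opening monomers that never unfolded. The early peak may be a multistranded quadruplex, whose disassembly can produce all of that duplex. See whether it shrinks in lithium-annealed RNA.

Integrate every labelled RNA peak, correct for any brightness differences, and follow each as a proportion of the injection's total. With m as the monomer proportion, percent opened is 100 × [1 − m(t)/m(0)]. Compare replicates against your enzyme-free samples. If the early peak drains while m stays level, you have detected no monomer unfolding.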